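A microbiologist would naturally assume that a buffer which permits normal growth is innocent. Yet I read that in mildly acidic broth, concentrated phosphate that is harmless alone can make organic acids much more inhibitory to bacteria, possibly by raising ionic strength. A buffer-only control would never show it.

My other reading was on tethering biotin-tagged actin filaments to a membrane through the protein avidin. High salt, added to discourage stray sticking, can leave the surface almost empty. It probably screens the electrical attraction that brings the filaments in.

In both, something added generously for housekeeping ends up changing the process being measured. Now for my own job.

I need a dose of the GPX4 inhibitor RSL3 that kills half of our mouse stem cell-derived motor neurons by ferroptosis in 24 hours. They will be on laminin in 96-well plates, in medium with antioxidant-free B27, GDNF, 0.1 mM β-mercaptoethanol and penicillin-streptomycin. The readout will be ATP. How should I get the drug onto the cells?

My housekeeping ingredient is β-mercaptoethanol (BME), in ten-thousandfold excess over a 10 nM dose. Like the phosphate, it could look harmless in control wells, and like the salt, it could prevent the event I want. The chemistry is different, so those cases only tell me where to look. The particular fact is that BME can protect these neurons from RSL3, even though the drug acts downstream of the cysteine that BME supplies. It probably mops up radicals. I could choose far too high a dose, or find none that works.

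Antioxidant-free B27 is therefore no guarantee. Since other labs get mixed results, I'll check by splitting one differentiation between media with and without BME. Topping up wells would leave thiol behind, so I'll exchange the medium completely and dilute the drug in each arm's own medium, twofold from 2 µM to below 1 nM. Each arm gets vehicle wells and blanks. Provided that the cells tolerate withdrawal and 1 µM ferrostatin-1 prevents the killing, I'll take my dose from the BME-free curve.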